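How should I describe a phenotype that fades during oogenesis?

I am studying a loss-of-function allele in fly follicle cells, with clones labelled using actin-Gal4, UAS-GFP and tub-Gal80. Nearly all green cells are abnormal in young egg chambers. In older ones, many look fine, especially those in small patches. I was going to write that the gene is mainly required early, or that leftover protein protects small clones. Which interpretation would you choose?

I would hold off on both until you know that the older green cells are mutant. Starting at stage 6, this system can label cells that still have Gal80, probably because repression cannot keep up with actin-Gal4. That alone could make a constant phenotype seem to fade. Patch size will not help, since a small normal patch could be a recent clone or a leak.

1. Sort your images by stage. Draw conclusions from chambers before stage 6, and regard later genotypes as unconfirmed.

2. Examine the same genotype minus FLP, with temperature, staining and acquisition unchanged. Support for the leak is observational and unquantified, so you need your own measurement. Merely skipping the heat shock leaves spontaneous clones as a possibility.

3. Gauge the problem at each stage. With green fractions G in your experiment and L in the control, calculate m = (G − L)/(1 − L). About 1 − m/G of your green cells are non-mutant, assuming both groups leak alike and all mutants are green. Do not filter by brightness unless you have validated the threshold against independently confirmed mutants.

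4. For late stages, remake the clones so that mutants lack ubiquitin-driven nuclear GFP or RFP. The stage restriction does not apply to these.

5. Protect that tissue during dissection. Use needles to ease the ovarioles apart, and keep pipettes away until after fixation, then use 1000 µl tips. Damaged cells often look well while losing nuclear GFP, aPKC, Dlg, Crumbs or Par-6, even though Armadillo and Bazooka remain. Missing signal is therefore insufficient proof of a clone.

6. Check each candidate for a twin spot, discounting bright polar and stalk cells. Be wary of traces of GFP or dimmed nurse cells nearby, and drop patches showing condensed DNA with diffuse nuclear signals. These signs may miss damage, so put ovaries that cannot form clones through the same handling.

Now compare penetrance at matching stages. If the late recovery vanishes, it was probably a labelling error. If it remains, your two explanations deserve testing.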